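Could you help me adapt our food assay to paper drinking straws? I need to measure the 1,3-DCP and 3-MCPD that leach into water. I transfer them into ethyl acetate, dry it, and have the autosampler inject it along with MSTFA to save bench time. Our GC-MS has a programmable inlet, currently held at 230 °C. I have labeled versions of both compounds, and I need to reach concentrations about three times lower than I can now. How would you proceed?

The usual approach is to keep the inlet hot so that everything vaporizes, but your liner is also your reaction vessel. MSTFA boils near 130 °C and is probably swept away at 230 °C before silylation finishes. I would work on temperature first.

1. Fit a deactivated retention gap and use propylene carbonate as a keeper. Set helium to 1.5 mL/min, the oven to 60 °C and the inlet to 100 °C, with 60 seconds splitless. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of dry extract.

2. Make a reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes under an unpierced septum.

3. Divide each co-injection area by the reference area, corrected to equal injected amounts. This apparent yield covers both reaction and transfer. Ratios to your labeled compounds would hide the losses.

4. Inject about four replicates at 70, 100, 130, 180 and 230 °C. Choose by the limiting analyte's yield and precision. Expect a maximum near 100 °C, though still below half the reference. An inlet that is too cold reacts and transfers poorly.

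5. Next, program the inlet from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. This may recover most of the 1,3-DCP response and about half for 3-MCPD.

6. Add both labeled compounds to the water before extraction, and inject calibrators exactly like samples. Partial conversion can then give accurate concentrations.

7. Spike straw leachate at your new reporting limit. Follow high standards with blanks, since a constantly cool inlet can collect keeper and residues.

The evidence is narrow and experience elsewhere is mixed, so let your own scan decide. If you need complete conversion, derivatize in vials at about 70 °C for at least 45 minutes and use a normal hot inlet.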